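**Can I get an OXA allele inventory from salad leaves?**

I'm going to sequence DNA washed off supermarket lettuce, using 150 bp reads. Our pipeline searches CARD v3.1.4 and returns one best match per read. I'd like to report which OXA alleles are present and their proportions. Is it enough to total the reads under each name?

Align the references you hit against their family, and check whether any are shortened copies of a longer allele. In your release, OXA-33 and OXA-140 both sit inside OXA-4. Reads tie among such entries, so your totals can divide one gene several ways. Those two can dominate even when the reads assemble into OXA-4. My own hunch is that tie-breaking puts them ahead.

To get a name, assemble each sample and compare the complete gene with the references, checking coverage and second-best hits.

I wouldn't assume containment alone identifies the allele. Simulate 150 bp reads separately from OXA-4 and its close relatives, including OXA-1 and OXA-31, and feed them to your pipeline. If the short labels turn up for OXA-4 only, try folding them into OXA-4, even if it has few hits itself. Count each read once, state what you combined, and leave entries that are merely related apart.

For your lettuce, name alleles backed by whole genes or reads covering the distinguishing bases. Give the remaining proportions by family, mentioning OXA-4 as a candidate if it passes.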